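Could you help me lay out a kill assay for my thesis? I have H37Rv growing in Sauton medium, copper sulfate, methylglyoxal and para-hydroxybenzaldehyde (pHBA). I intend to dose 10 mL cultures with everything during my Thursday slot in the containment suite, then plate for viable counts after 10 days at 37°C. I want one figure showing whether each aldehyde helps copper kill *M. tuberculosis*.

Book Wednesday as well. pHBA increases killing when it precedes copper by 24 hours, but in practical experience it looks protective when the two go in together, so your figure could mislead.

On Wednesday, divide the culture and bring the pHBA bottles to 1.2 mM. At that hour on Thursday, add copper at several concentrations. Give the methylglyoxal bottles their freshly diluted, nontoxic dose right then, because it sensitizes alongside copper, while those who add it early find extra survivors. Carry untreated, copper-only and aldehyde-only bottles through both visits, and plate as planned.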